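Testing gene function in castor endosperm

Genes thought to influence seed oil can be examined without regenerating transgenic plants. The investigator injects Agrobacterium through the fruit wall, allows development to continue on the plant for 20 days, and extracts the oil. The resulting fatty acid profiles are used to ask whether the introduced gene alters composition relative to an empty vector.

The long interval between wounding and harvest makes seed age the critical choice. Although early delivery would put expression ahead of oil deposition, seeds injected 20–30 days after pollination seldom last the interval. By day 50 they are hardier, but little synthesis remains. The preferred age is about 40 days, during peak synthesis, with an allowance for losing 50–60% of fruits.

Divide the number of fruits required by 0.4, and again by the fraction of survivors expected to express. Grow the bacteria to an optical density of 0.2, pellet them, and resuspend in an equal volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone. Enter the endosperm with a 0.33 mm needle, vent the seed with another hole, and deliver about 300 µL. At harvest, verify expression and compare both fatty acids and abortion with age-matched controls.

These settings are not proven optima, and support for the timing is narrow. Where cultivar or temperature may shift development, try days 35, 40 and 45, following each through to harvest.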